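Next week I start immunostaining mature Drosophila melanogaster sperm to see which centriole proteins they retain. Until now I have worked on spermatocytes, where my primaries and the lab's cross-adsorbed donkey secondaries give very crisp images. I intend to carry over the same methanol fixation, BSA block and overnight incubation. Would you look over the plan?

Change your secondaries before you begin. Whole donkey or goat IgG usually lights up the mature sperm's centriolar region with no primary present, however well it behaves in spermatocytes.

Buy alpaca VHH or chicken IgY conjugates against your primaries' host species. Only a handful have been assessed, so run each by itself on seminal vesicle sperm, using your experimental incubation and exposure. Keep those that leave the nuclear base dark, and add nonimmune IgG controls for mammalian primaries. Do not count on serum blocking or shorter incubations, because the cause is unknown.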